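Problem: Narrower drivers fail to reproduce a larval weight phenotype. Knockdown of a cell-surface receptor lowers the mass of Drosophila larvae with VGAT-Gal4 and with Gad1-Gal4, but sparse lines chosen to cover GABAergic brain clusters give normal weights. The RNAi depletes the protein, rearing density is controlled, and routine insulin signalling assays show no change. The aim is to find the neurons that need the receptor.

Possible cause: The search assumes that both broad drivers act through shared GABAergic cells. Their usual versions actually have different larval patterns, and both include neurons without detectable GABA. VGAT-Gal4 additionally covers the insulin-producing cells (IPCs), which Gad1-Gal4 spares. These regulate growth and remain candidates when insulin assays are normal.

Remedy: Pause the sparse-line screen and examine the IPCs directly.

1. Map both broad drivers against Ilp2 and GABA staining when the weight gap first appears.
2. Drive the RNAi with Ilp2-Gal4, recording weights by sex.
3. Compare VGAT-Gal4 knockdown with matched controls in the presence and absence of Ilp2-LexA plus LexAop-Gal80. Restored weight implicates IPCs, intermediate weight suggests more than one site, and no improvement indicates other neurons.
4. Confirm receptor recovery in IPCs, since this subtraction is not established for VGAT-Gal4 and patchy protection can imitate a second site.

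Reporting: Treat the Gad1-Gal4 result separately, as a requirement in cells expressing that driver. Calling those cells GABAergic takes an intersectional test backed by GABA staining.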